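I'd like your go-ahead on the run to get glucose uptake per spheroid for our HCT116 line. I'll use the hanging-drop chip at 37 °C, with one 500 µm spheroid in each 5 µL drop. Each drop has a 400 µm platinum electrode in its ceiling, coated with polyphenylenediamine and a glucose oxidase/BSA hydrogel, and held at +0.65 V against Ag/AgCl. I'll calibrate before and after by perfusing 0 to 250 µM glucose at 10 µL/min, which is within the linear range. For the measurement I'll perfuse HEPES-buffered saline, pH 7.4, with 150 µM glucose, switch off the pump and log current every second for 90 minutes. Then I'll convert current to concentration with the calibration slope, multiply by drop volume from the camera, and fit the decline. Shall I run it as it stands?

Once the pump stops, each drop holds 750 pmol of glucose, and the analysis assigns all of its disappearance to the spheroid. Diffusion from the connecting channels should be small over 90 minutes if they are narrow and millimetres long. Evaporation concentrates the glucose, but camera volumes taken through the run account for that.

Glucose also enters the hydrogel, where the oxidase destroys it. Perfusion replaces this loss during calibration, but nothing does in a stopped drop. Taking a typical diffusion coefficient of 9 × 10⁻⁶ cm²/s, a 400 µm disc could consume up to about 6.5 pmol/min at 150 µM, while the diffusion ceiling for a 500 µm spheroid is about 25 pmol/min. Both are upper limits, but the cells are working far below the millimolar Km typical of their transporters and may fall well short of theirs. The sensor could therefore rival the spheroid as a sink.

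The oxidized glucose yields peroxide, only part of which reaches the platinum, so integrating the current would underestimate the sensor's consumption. The rest enters the drop and can return to give current later, so it matters how quickly the drop is cleared. With a peroxide diffusion coefficient near 2 × 10⁻⁵ cm²/s, even a bare 400 µm disc clears only about 0.1 µL per minute. That gives a time constant of roughly 50 minutes for 5 µL, and the coating lengthens it. The electrode cannot prevent a buildup during this run, whereas perfusion prevents one during calibration. The extra current would be read as glucose that the spheroid had not consumed.

The cells may destroy some peroxide, but nothing given says how much. Only measurement reveals the outcome, which in the little experimental evidence available ranges from slight interference to a nearly flat trace while most of the glucose disappears.

The run should not go ahead unchanged. Put an enzyme-free coated electrode in each drop, and record the same 90 minute stop with and without spheroids. A negligible enzyme-free current would justify direct conversion, less the sensor's consumption in the empty drops. Otherwise, record for several hours and fit the volume-corrected current with two exponentials, identifying peroxide clearance from a stopped drop of peroxide alone. The other rate constant, minus the sensor's share, multiplied by the glucose in the drop, gives uptake per spheroid.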